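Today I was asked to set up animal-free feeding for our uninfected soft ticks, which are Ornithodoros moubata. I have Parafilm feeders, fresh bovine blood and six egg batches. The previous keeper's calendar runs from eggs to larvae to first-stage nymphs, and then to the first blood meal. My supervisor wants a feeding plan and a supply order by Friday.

My first question is whether any stage needs blood but cannot get it through the film. That happens with Ornithodoros tholozani, whose larvae must feed yet appear too small to use a membrane. For those, I would put the larvae directly into blood overnight at 35°C, then wash and dry them and house them singly.

Our calendar, though, puts the first meal after the larval moult. That fits O. moubata, whose larvae become nymphs without feeding. I have no larval meal to provide, so immersion would add handling and risk for no benefit. Ordinary membrane feeding is the right plan.

I will leave the eggs and larvae in the incubator under their current conditions and watch for shed skins. When the nymphs reach the usual feeding age, I will offer blood at 37°C through Parafilm for about an hour, separate those that engorge, and try the others again later. I will record feeding, deaths and moults by batch. Friday's order needs only film, holding tubes and regular blood deliveries.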